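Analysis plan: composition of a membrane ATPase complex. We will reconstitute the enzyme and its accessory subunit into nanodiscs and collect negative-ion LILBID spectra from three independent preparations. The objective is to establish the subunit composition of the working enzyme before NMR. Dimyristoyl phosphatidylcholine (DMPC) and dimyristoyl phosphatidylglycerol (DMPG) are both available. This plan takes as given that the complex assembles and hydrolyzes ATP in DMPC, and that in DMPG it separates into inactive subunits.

All samples will be prepared in DMPC, and ATP hydrolysis will be verified for each batch before measurement.

A change of lipid is warranted when adducts crowd a negative-ion spectrum and the protein tolerates the replacement. DMPG is then preferred, because peak widths from empty discs indicate that it leaves around half as many lipids on the scaffold as DMPC. Here the enzyme is assembled and active only in DMPC. Sharper peaks from DMPG would describe separated, inactive subunits and could not answer our question.

We will check disc homogeneity by size exclusion and treat scaffold trimers or tetramers as evidence of poor disc assembly. Laser energy will be set on the first preparation and held constant afterward. Peaks will be assigned from calculated subunit and scaffold masses, allowing for attached lipid. If two assignments nearly coincide, we will distinguish them by isotope labeling one subunit or using a scaffold of different mass.

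We will accept the broader peaks and report the composition measured in DMPC.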